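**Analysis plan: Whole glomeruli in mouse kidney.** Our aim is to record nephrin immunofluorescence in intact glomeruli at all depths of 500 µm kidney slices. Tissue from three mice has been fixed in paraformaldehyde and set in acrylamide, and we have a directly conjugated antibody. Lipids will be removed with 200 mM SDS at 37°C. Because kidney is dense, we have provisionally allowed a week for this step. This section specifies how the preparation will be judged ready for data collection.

Readiness will be judged by the depth of nephrin labeling, since a transparent slice can still stain poorly. In brain sections of this thickness, one to two days in this bath gives the best labeling, and three already reduces its reach, probably by harming epitopes. A week could therefore cost us the central glomeruli while leaving the surface convincing. The evidence covers few antibodies and is inconsistent between laboratories, so the timing must be established afresh for kidney.

Slices from every mouse will receive one, two, three or seven days in SDS, with everything else held constant. Staining will last just 18–24 hours to expose differences in penetration. After imaging the entire thickness with identical settings, we will segment each plane and subtract the mean intensity outside the nephrin mask from the mean within it.

We will prefer the duration for which this value halves farthest from the surface, unless peak brightness is substantially reduced, since damaged tissue consumes less antibody and can appear better penetrated. Data collection will begin once a full-length incubation labels the central glomeruli.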